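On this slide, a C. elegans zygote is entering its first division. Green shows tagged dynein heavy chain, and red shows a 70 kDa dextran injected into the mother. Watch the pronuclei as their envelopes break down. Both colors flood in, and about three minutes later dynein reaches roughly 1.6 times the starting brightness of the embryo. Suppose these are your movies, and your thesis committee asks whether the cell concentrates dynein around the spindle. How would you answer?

A specialist would notice at once that the red molecule is dextran. In these embryos, dextran accumulates in the spindle region after breakdown. Divide by a reference that is enriched f-fold and your answer comes out f-fold too low. Imagine that the red signal reaches 1.5. Your 1.6 becomes about 1.07, and you dismiss a real effect.

You might suggest a different size, but large and small dextrans accumulate almost together. You need different chemistry, and the place to start is polyethylene glycol, or PEG, which enters without piling up.

So repeat the experiment with nonreactive PEG carrying rhodamine. It takes up more room than a folded protein of equal mass, making 20–40 kDa a rough stand-in for a 70 kDa protein. Dynein is far larger, so do not assume matched entry rates. What you require is exclusion from intact pronuclei. Inject the gonad and allow at least three hours.

Look first at embryos containing only the tracer. The ratio of spindle to cytoplasm should rise from a low value to about one. If it goes clearly higher, switch dye or polymer. Compare the plateau with free GFP in other embryos, remembering that GFP is already inside nuclei and tests only the final level.

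Now record both colors, line up the movies by tracer entry, and measure mean spindle intensity with the centrosomes masked. Divide each channel by its mean embryo intensity before pronuclear growth, and call that N. Without early frames, use concurrent cytoplasm for both. Plot the curves, wait for PEG to flatten, and calculate E = N_dynein/N_PEG. Present both N and E, because a large gap should send you back to the tracer.

If E exceeds one, you have enrichment beyond passive entry. You have not shown specific binding, since even dextran would pass that test. Also, the polymer contrast is unexplained and rests on little evidence, and neither the sizing rule nor the division is formally validated. That is why you check your own tracer.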